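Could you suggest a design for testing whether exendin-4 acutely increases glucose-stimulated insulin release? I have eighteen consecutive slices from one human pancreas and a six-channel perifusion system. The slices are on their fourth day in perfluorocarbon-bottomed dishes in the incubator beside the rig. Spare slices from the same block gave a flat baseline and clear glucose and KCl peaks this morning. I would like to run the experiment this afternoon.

Most people would run drug and vehicle side by side after an ordinary washout, and that is the right plan. I would postpone by a day if the tissue had just been cut or delivered, since secretion can then be temporarily blunted despite washing. Yours has had several days of well-oxygenated culture on site, so go ahead today.

Assign consecutive slices alternately to drug and vehicle, giving three chambers of three slices per condition. Shake them in Krebs buffer containing 3 mM glucose for 60–90 minutes at 37 °C, load them, and flush for 90 minutes at 100 µL/min. Collect every minute through 3 mM glucose, 16.7 mM glucose with drug or vehicle, 3 mM glucose again, and 30 mM KCl.

Express each fraction as a multiple of its chamber's mean basal insulin, and compare the high-glucose areas under the curve. Look at the raw values too, because a leaky baseline shrinks the ratio. These chambers all represent one donor, so repeat with others before generalizing.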